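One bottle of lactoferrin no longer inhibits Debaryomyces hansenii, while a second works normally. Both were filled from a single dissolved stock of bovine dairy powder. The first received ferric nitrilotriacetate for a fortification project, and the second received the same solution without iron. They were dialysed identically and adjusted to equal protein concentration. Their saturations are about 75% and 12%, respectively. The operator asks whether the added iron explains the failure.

The likely cause is the added iron. Saturation is a misleading guide when preparations come from different products or lots, because their fragment content may differ and potency can then vary by an order of magnitude. Here, both bottles began as one solution and were handled alike. They started with the same fragments, and iron was the only variable. Loading is expected to remove measurable activity, so the straightforward reading holds and no comparison of sources is needed.

To confirm it, repeat the two dilution series on one plate, using the same medium, inoculum and endpoint. Include growth and sterility controls, and extend the range to about 1,024 μg/ml. Accept a reproducible shift of more than one twofold step as the effect of iron. If the fortified sample never inhibits, report its MIC as greater than the highest concentration tested.

To fix the problem, use the unfortified bottle for inhibition work and label both with their saturation. Record the cause as iron loading, without specifying a molecular mechanism.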